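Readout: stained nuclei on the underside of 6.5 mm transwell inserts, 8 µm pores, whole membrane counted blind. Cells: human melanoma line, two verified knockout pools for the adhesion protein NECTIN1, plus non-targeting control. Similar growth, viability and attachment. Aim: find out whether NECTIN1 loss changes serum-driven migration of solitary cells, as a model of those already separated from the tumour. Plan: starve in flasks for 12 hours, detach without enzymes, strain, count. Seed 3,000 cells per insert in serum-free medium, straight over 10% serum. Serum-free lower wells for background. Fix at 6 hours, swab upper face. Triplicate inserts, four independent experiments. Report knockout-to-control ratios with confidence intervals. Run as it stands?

NECTIN1 works largely at contacts between cells, so my first thought is whether they'll have any neighbours. A 6.5 mm insert has about 33 mm² of membrane, so 3,000 cells gives 90 per mm², or roughly 100 µm spacing. After straining, most should land alone. That could hide an effect that depends on junctions, but you're asking about cells that have already separated, so it fits. They may touch while starving in the flask, but cells leaving a tumour have a history of contact too.

Does that leave enough to count? If only 5% crossed, you'd have 150 nuclei per insert, with about 8% counting noise, or 5% across triplicates. Counting the whole membrane removes field selection, and your intervals across four experiments will show how large an effect remains possible.

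Could something else masquerade as migration? Six hours allows little division, and growth, viability and attachment are similar anyway. Detaching without enzymes avoids clipping NECTIN1 off the controls, and two verified pools make a guide-specific effect easier to spot.

Then there's the serum. It will diffuse upward, so the cells won't stay starved and the gradient will soften, but proteins take many hours to equilibrate through millimetres of unstirred liquid, and you're seeding straight over it. Serum might stimulate random movement as well as directional movement, though both count as serum-driven migration. Your serum-free wells will show whether the knockouts simply move differently without it.

None of that undermines the comparison you want, and even a ratio near one with a tight interval would be a useful answer about solitary cells. I'd run it as it stands.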